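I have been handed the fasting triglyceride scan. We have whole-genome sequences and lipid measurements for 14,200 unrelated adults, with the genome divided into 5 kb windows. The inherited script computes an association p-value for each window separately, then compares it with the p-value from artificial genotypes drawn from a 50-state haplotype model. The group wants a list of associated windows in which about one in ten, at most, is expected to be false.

Those artificial genotypes are hidden Markov model (HMM) knockoffs, and the scores are marginal. That pairing can exceed the target false discovery rate (FDR) even with 50 states, for common variants as well as rare ones. The likely reason is that a null window borrows signal from correlated causal variants. If its knockoff borrows less, the real window wins too often and errors are undercounted. My most important change is therefore to use sequential regression knockoffs, which hold the target better with this score.

First, I will cluster tightly linked variants and interpret each cluster as a unit, since its members cannot be reliably separated.

Next, I will regress each variant's dosage in turn on nearby correlated variants outside its cluster and their existing knockoffs. The fitted values plus permuted residuals become its knockoff. I will generate M = 5 sets jointly, which stabilizes selection and lowers the minimum number of discoveries at q = 0.1 from ten to two.

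Real and knockoff windows then get identical scoring, T = −log10(p). Ancestry principal components stay in the model because knockoffs alone do not remove stratification.

A window's margin is its largest T minus the median of the other five. Among margins of at least t, R counts real winners and K counts knockoff winners. I will select the real winners at the smallest t where (1 + K)/(5 × max(1, R)) ≤ 0.1.

I still have to validate generator and score together. Correlations across clusters should survive replacing one variant with its knockoff. I will also simulate hundreds of traits on our genotypes with known causal variants and realistic effects, run everything, and average the fraction of selected windows lacking a causal variant, counting empty selections as zero. I will repeat this at several distance tolerances. Shuffled triglyceride values would miss the problem because they contain no signal to borrow.

Only if calibration holds will I say that roughly a tenth of the list may be false.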